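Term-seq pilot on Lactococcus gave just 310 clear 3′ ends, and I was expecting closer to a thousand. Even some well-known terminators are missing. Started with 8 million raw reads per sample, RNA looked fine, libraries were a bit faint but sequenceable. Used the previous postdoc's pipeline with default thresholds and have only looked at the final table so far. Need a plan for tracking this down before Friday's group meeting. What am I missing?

My best bet is too few usable reads for the default thresholds, since faint libraries often contain many adapter dimers and duplicates.

1. Today, count reads surviving trimming, alignment and rRNA removal. Heavy trimming losses suggest dimers, needing another bead cleanup. Heavy alignment losses can mean short inserts running into adapter, even after size selection, so check unmapped reads and trim any you find. Mostly rRNA means better depletion is needed.
2. Next, view five missing terminators in IGV. Clear but uncalled peaks implicate thresholds, while misplaced peaks suggest the wrong strand or read end. Skip unexpressed genes.
3. Check the pipeline's reference strain, adapters and replicate requirements, then rerun with lower cutoffs. New ends should reproduce and mostly follow hairpins with U tracts.
4. If coverage is thin, pool replicates for a provisional list. Resequence complex libraries, but remake heavily duplicated ones with more RNA.

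For Friday, bring the read counts and browser screenshots.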